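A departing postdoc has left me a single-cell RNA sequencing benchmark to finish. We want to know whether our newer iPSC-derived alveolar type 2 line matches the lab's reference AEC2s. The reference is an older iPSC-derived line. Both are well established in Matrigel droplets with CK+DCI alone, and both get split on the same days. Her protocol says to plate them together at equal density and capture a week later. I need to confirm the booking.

Is there any reason not to treat these alike? There would be if my reference were primary AEC2s. In CK+DCI those need fibroblasts such as MRC5, and sharing the feeders can cost iPSC-derived cells SFTPC and produce a KRT17-positive transitional subset within days. I would then keep the iPSC-derived cells feeder-free and give them about seven days against the primary cells' 21.

But my reference is iPSC-derived too. Neither line meets a fibroblast, and their shared splitting schedule tells me they grow at much the same rate. Matching conditions is the right design, so I'll follow her protocol.

I'll plate replicate droplets of each at 400 cells/µL, feed every other day and capture on day seven. I'll sort on viability without an SFTPC gate, check the usual identity markers, and correlate the samples over about 3,000 variable genes. Maturation scores will be compared within cell cycle phases.

The result will tell us how well the new line matches the old one, which is what we asked. I'm confirming the booking.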